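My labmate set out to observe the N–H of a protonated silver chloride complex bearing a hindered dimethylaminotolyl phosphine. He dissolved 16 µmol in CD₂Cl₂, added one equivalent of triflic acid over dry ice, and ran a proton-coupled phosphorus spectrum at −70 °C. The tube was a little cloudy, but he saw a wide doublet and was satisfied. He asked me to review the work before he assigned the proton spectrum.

The doublet may come from hydrogen on phosphorus, and the cloudiness is probably AgCl. Triflic acid can strip silver at this temperature. Because P–H and product Ag–P couplings both lie near 500 Hz, he should turn on proton decoupling. Collapse to a singlet would identify phosphonium salt.

The remedy is to start afresh with HCl. Chloride binding might look like an unwanted side reaction, but it appears to be what holds silver in the soluble complex. For 16 µmol, he needs 4.0 µL of 4 M HCl in dioxane, added in the cold bath.

He should begin acquiring at −70 °C and, if the decoupled signal lacks structure, move through −60 °C to −50 °C to reveal silver splitting. Further warming invites decomposition. An HSQC correlation to ¹⁵N from a proton around 10 ppm would then establish the N–H.

His report should call the product a probable ammonium dichloroargentate. That assignment is computational and comes from one ligand, so he must also check his own complex's stability over time.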